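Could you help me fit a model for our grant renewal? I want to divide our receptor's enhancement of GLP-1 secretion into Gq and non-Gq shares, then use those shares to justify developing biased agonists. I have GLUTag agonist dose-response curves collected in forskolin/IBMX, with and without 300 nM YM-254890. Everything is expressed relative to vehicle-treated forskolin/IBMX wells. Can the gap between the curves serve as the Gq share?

That gap also contains YM's suppression of forskolin/IBMX-evoked secretion, which occurs without your receptor and persists at 100 nM. Suppose an agonist doubled release and YM halved all release. The treated curve would plateau at your reference level, suggesting complete Gq dependence although the doubling was intact.

I would collect new curves before fitting anything.

1. Use 300 nM phorbol myristate acetate (PMA) as the background stimulus. Expect roughly fourfold stimulation over two hours in 1 mM glucose, with no detectable loss to YM.
2. Include basal and PMA-only wells in both pretreatment arms, and repeat the layout in receptor-free cells. Establish that YM spares PMA while blocking the agonist's calcium signal.
3. At each dose, compute the percentage increase over that arm's own PMA-only value. A reproducibly smaller increase under YM supports a Gq contribution under these conditions.

Renormalizing your existing curves cannot fully repair heavy suppression. If neither PMA nor the less established 50 mM KCl reveals the enhancement, describe the mechanism as provisional and propose genetic confirmation in the renewal.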